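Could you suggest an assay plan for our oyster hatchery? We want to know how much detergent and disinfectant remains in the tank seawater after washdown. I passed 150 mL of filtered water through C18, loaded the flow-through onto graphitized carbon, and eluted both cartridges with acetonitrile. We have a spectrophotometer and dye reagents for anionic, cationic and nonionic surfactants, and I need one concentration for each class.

Keep the two eluates in separate vials. C18 mainly recovers anionics and carbon mainly recovers cationics, while both recover nonionics. If you pool them, anionic detergent can hide most or all of your cationic disinfectant from its dye, and cationics can inflate the nonionic reading. Dry each eluate and redissolve it in a measured volume of water. Because separation is incomplete, run all three assays on each extract, subtracting that cartridge's blank. Only then add the results for each class as (C₁V₁ + C₂V₂)/150 mL, using the extract concentrations and redissolved volumes.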